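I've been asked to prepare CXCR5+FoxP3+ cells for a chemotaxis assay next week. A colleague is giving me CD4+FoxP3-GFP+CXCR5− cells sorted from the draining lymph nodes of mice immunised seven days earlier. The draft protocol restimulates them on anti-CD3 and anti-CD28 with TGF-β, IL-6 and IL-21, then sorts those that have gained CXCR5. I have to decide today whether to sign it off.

My one question is whether FoxP3 will survive IL-6 and IL-21. Those cytokines are a problem when FoxP3 has been induced in culture from naive cells, because most of the cells that gain CXCR5 end up without it. With naive starting material I would use only TGF-β, anti-IFN-γ and anti-IL-4 from activation, leave IL-2 alone, and collect on day 3.5.

These cells, though, are Tregs sorted directly from immunised mice. They acquired FoxP3 in the animal, and such cells keep it and gain CXCR5 when given IL-6 and IL-21 together with TGF-β. The concern doesn't apply, so I'll approve the protocol as drafted.

I'll check the purity of the incoming sort, plate the cells with all three cytokines, and collect the CXCR5+GFP+ population at the end. As with any reporter sort, I'll fix a small aliquot and stain for FoxP3 itself, since GFP can linger. I'll also look at Bcl6 and PD-1, and the remaining live cells can go into the migration chambers.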